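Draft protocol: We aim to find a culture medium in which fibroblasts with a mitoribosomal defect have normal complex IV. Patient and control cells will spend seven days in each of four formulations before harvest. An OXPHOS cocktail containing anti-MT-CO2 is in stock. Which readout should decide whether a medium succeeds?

Comments: The convenient readout watches one contributor to a process with many, and so can pass a sample that fails elsewhere. In fly testes, the actin cones that separate sperm can travel normally without wrapping each in membrane.

Here, MT-CO2 can look normal while complex IV remains deficient, so a useless medium could pass. Let enzyme activity decide.

1. Assay complex IV activity in every formulation and in your usual medium.
2. Blot nuclear-encoded COX4 on its own membrane, and never use it as the loading control.
3. Accept a medium only when activity and several subunits reach the control range. Normal MT-CO2 alone does not qualify it.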